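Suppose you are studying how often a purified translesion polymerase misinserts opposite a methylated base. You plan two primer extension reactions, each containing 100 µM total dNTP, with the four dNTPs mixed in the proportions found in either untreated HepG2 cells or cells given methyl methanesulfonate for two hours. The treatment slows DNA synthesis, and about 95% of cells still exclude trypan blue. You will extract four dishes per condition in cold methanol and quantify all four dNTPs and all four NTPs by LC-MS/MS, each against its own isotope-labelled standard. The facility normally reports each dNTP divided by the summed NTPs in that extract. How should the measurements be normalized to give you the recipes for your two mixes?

Each reaction will contain 100 µM total dNTP, so the total is already decided. All you need from the cells is the share belonging to each of the four nucleotides.

The facility divides each dNTP by the summed NTPs, and methyl methanesulfonate could change that sum. Damage responses can drain ATP while membranes remain intact, so 95% trypan blue exclusion does not guarantee a steady denominator. Let us see whether that matters.

Suppose the NTP sum fell to a tenth of normal. All four reported values would rise tenfold, and their proportions would stay the same. If it rose tenfold, all four would fall together. Once you divide each value by the sum of the four, the NTP term cancels exactly. It could mislead you about whether the pools grew, but it cannot alter your recipe. Normalizing to cell number, protein or DNA would cancel in the same way and gain you nothing.

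What would survive this arithmetic is an error affecting one nucleotide more than another. Unequal ionization or losses could do that, but each has its own labelled standard to correct for them from the point of addition. Slower DNA synthesis may also shift the pools unevenly, but that is part of the difference you want to reproduce.

The chosen total does limit the interpretation. Far below saturation, extension would be slow, while far above it, rates would level off and mismatches might be extended more readily. Competition among the four for insertion at the lesion should still follow their proportions, so 100 µM is reasonable for comparing composition.

Keep the facility's usual report, expressed as molar ratios. For each dish, divide each dNTP value by the sum of the four, average those fractions across the four dishes in that condition, and multiply by 100 µM. Just confirm that the scarcest nucleotide, probably dGTP, is above its quantification limit in both groups. I am very sure of this normalization, because it holds whatever the treatment does to the NTP sum.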